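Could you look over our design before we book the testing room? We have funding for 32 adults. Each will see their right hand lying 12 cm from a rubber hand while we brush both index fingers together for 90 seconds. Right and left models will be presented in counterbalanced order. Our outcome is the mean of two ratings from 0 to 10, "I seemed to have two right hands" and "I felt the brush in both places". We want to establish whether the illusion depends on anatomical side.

Change the outcome before you start. With the real hand on show, a left model can evoke touch in both places about as strongly as a right model, despite being less owned. Your mean could dilute a real side effect into a null result.

1. Add "The rubber hand felt like part of my body" and register it as primary. People might deny having two right hands simply because the model is visibly a left.
2. Compare that ownership rating between models with a paired t-test. Your 32 adults should be adequate for a moderate effect.
3. Analyse the two-hands and touch items separately as secondary outcomes. Strong touch with the left model would not mean your control had failed.
4. To show that the experiences come apart, calculate (right − left ownership) − (right − left touch) for each adult and test it against zero.
5. Ask whether the real hand still feels like their own.

Support for preserved touch is still slender. If you want to report it as unchanged, set equivalence bounds now and test against them.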